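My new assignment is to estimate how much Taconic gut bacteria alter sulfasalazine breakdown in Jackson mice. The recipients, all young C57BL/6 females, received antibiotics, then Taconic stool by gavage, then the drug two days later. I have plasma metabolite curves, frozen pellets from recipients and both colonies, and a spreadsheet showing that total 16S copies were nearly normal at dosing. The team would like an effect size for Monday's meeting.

I cannot attribute these curves to a Taconic community yet. Gavage takes roughly a week to establish one, and bacterial numbers recover even without engraftment. I will sequence the dosing-day pellets and count donor-specific and native variants against both colonies.

If replacement was incomplete, I will propose repeating with each depleted recipient housed with one Taconic female. That takes about a day, so we could dose on day three and verify composition. A reciprocal arm would need its own pilot, because gavage can fail in reverse and cage sharing might too.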